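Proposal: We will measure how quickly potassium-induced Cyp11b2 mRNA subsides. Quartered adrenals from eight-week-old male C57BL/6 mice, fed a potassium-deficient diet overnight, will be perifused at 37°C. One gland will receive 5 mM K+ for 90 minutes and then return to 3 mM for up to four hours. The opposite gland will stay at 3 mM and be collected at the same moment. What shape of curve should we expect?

Review: The obvious concern is that expression will drift over hours in the chamber, but each sample has a control from the same mouse that has been there equally long.

I am more interested in the starting peak, which is taken for granted in tissue from one kind of donor. A response that is dependable in intact animals doesn't always survive removal of the organ, and it can survive in some donors and fail in others. Any measurement of recovery depends on that response having happened.

Here the donors are males. Both sexes raise aldosterone on a high-potassium diet, yet in perifused fragments, 90 minutes at 5 mM roughly doubles Cyp11b2 mRNA in females and gives no detectable rise in males. Nobody knows why, and the evidence for males is thin, but these are the very conditions you propose. I expect a flat line near 1.0-fold. If your first sample came after washout had begun, you could mistake that for an extremely fast recovery.

Please rewrite the aim for females of the same age and strain. Keep the overnight diet, below 0.02% potassium, because it belongs to the working protocol, although its necessity is untested. Before assigning animals to the time course, take about six through the step from 3 to 5 mM and collect both glands at 90 minutes. Go on to the washout series once the stimulated glands show a normalized Ct about one cycle below their partners'.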